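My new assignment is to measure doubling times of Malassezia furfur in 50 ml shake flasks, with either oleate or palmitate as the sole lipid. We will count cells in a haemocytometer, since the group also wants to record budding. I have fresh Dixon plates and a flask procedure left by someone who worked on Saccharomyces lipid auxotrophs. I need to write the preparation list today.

Moving to flasks and counting by eye leaves the main requirement unchanged: the acids need a carrier in which this yeast will grow. If the old procedure calls for Brij-58, I must replace it, or my starved cells will have no doubling time to measure. Nobody knows whether it inhibits them or fails to deliver the lipid. Tergitol NP-40 goes at the top of my list, because at 1% it lets either acid support growth and is no food by itself.

Each flask will take 40 ml minimal medium, 5 ml of warm, filtered 10 mM acid in 10% Tergitol, and 5 ml inoculum. For that inoculum, I will collect colonies in water and starve them at about 5 million cells per ml, without lipid or detergent, for three days. Otherwise I might count divisions fuelled by Dixon lipids. Everything shakes at 33°C.

Tween is no shortcut, as it supplies mixed fatty acids. Our strain may differ from the single one behind this advice, so small cultures in each carrier, with and without palmitate, come before scaling up.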